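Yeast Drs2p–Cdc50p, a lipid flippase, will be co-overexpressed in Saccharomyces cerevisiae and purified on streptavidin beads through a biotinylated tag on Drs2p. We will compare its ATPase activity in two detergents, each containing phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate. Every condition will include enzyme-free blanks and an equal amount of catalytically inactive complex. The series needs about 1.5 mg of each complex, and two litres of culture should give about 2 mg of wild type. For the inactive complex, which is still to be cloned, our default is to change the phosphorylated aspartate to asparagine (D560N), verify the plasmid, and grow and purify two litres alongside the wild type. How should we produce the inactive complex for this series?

Your inactive complex has to reveal the ATP hydrolysis in the preparation that does not come from Drs2p. Enzyme-free blanks cover spontaneous hydrolysis and background from the lipids and detergents. Streptavidin, however, also captures yeast's own biotinylated carboxylases, which use ATP, and other ATPases can carry over. The control is therefore worth making, and it needs to purify much like the wild type.

D560N should reliably abolish turnover by removing the phosphorylation site. But it also prevents the pump from reaching the phosphorylated E2P state, so it changes which conformations the protein occupies during expression and extraction. Cdc50p is a noncovalent partner that participates in the transport cycle, and its association can depend on conformation, with E2P expected to favour binding. D560N therefore risks retaining less Cdc50p. Because Drs2p needs that partner for folding and export from the endoplasmic reticulum, total recovery could fall too.

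Your tag is on Drs2p, so the beads will collect it with or without Cdc50p. Neither a correct plasmid sequence nor a normal protein concentration would establish that you have intact complex. The margin is also small, since obtaining 1.5 mg from two litres requires 75% of the expected wild-type yield. At half the yield you would have only 1 mg. Growing more would restore the quantity, but would not correct a missing subunit, and matching the amount of complex could add more contaminating ATPase to the control.

An alternative is E342Q, which changes the glutamate of the actuator domain's DGET motif. This permits phosphorylation but blocks dephosphorylation, so the pump should accumulate in E2P and has a better prospect of keeping Cdc50p. Your assay needs negligible turnover, and does not require an absence of phosphorylation. A single phosphorylation per enzyme would contribute very little, although slow residual turnover is possible and the yield in your hands remains unmeasured. As nothing has been cloned yet, switching costs little.

I would make E342Q and co-express it with Cdc50p. Before the full preparation, run one small purification beside the wild type to confirm comparable Cdc50p content and negligible activity with both lipids present. Then size the culture from that measured yield of intact complex to give comfortably more than 1.5 mg.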